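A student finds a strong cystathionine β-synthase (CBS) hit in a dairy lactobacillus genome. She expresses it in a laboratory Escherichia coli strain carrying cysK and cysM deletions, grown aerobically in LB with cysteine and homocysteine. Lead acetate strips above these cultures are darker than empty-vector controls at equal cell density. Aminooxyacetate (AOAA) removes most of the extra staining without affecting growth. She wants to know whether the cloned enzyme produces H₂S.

**1. When can AOAA mislead in bacteria?**
CBS hits are often the cysteine synthases CysK and CysM, which consume sulfide. If another enzyme keeps producing it, AOAA can raise H₂S, probably by blocking that consumption.

**2. Does that apply here?**
No. The host lacks both cysteine synthases, and the cloned gene increases H₂S release, as a producer should.

**3. How should she proceed?**
She should read the inhibition as usual, subtracting the matching empty-vector signal from treated and untreated cultures. The drop supports AOAA-sensitive H₂S production by the cloned enzyme.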